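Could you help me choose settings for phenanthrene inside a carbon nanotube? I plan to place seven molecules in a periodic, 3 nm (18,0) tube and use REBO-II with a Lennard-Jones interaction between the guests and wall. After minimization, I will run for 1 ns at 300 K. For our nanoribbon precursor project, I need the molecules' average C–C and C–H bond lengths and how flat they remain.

Use the standard parameters. The case that calls for a change is fusing confined hydrocarbons within a nanosecond at 3000 K. There, C–H bonds need slight weakening, and too much can give clumps or cages. Your run is at 300 K and measures intact molecules near equilibrium, which is what REBO-II was fitted for. Taking about 0.7 eV off the isolated C–H bond energy would distort a bond you want to measure.

Prepare a few independent packings without overlaps, and minimize each one. Equilibrate at 300 K until the energy stops drifting, then collect your nanosecond of data.

Average the C–H lengths and each distinct type of C–C length over the saved frames. For flatness, unwrap each molecule across the periodic boundary, fit a plane to it and average its atoms' distances from that plane. Estimate uncertainty from time blocks and from differences between packings.

Finally, run a free molecule at the same temperature as a reference. Keep the attractive C–H exponent at its usual 1.4344 Å⁻¹ throughout.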